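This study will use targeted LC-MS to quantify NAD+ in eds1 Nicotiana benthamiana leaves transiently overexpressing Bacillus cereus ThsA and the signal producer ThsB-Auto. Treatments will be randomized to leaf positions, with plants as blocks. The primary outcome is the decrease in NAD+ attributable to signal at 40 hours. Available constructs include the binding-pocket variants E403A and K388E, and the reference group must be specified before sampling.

Neither variant will serve as the reference. Without any ThsB, both deplete more NAD+ than wild type in this host, so contrasts against them would understate the signal's effect on any instrument. Any further pocket variant proposed as a control will first be compared with unstimulated wild type in these leaves and excluded if its NAD+ is lower. Catalytically dead ThsA N112A plus ThsB-Auto will define the NADase-negative level. The primary contrast, calculated within plants, will be wild-type ThsA plus ThsB-Auto against wild-type ThsA plus inactive ThsB-Auto E85Q.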